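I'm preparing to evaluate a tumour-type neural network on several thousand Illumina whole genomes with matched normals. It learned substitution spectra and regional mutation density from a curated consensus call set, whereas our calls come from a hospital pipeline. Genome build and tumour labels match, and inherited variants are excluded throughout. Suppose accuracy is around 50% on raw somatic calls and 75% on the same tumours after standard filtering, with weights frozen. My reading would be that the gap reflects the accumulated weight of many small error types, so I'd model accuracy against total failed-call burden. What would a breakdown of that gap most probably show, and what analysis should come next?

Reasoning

The tumours and weights are the same in both runs, so the gap must come from the calls that filtering removes. Build, labels and inherited variants are already accounted for. Differences between the hospital and training populations might explain why accuracy stops at 75%, but they cannot by themselves explain the 25 point change.

Would total failed-call burden capture it? That requires one false call to be roughly as harmful as another. Errors scattered thinly across the genome should mostly dilute the regional signal, which is spread over many bins and ought to be fairly tolerant. Raw calls, however, are highly structured. Mismapping piles them into the same pericentromeric regions, segmental duplications and other repeats in patient after patient. A curated consensus set leaves many of those bins nearly empty, so the network has had no reason to learn to ignore large values there. A modest number of calls could push a few inputs far outside their training range.

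The other serious candidate is a chemistry artefact, such as oxidative C>A damage or fixation-related C>T changes, imitating a tissue's mutational spectrum. That depends on sample handling I know nothing about, whereas mapping trouble is inherent to short reads. Either mechanism would tend to funnel errors into a few predicted tumour types, and total burden could correlate with those errors while hiding their cause.

I therefore expect one or two artefact classes to account for most of the gap. I am moderately confident of that concentration, and less sure of my leading candidate, recurrent calls in poorly mappable regions. Before fitting a burden model, I would add each failed-call class back to the filtered set, and separately remove it from the raw set, grouping by filter reason and genomic region and comparing against equally many randomly chosen failed calls. Swapping the spectrum and density inputs between raw and filtered versions would then show which carries the damage.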